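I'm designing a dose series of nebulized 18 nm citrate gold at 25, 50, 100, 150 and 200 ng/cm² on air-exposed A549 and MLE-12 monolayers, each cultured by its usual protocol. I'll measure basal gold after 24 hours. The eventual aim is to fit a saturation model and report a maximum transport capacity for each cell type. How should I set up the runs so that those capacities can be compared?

Before fitting, find out how much liquid the gold lands in. MLE-12 usually carries some 70 µm and A549 less than 10 µm, so each dose starts several times more concentrated on A549. Above 100 ng/cm², the fraction crossing A549 drops, while that crossing MLE-12 holds steady through 200 ng/cm². Your model would call this saturation, but agglomeration in the thin film is the more probable cause.

Immediately before exposure, collect the liquid from about ten spare inserts per line. Divide by area and convert at 10 µm per µL/cm², regarding anything shallower than 10 µm as a maximum.

If the depths differ, repeat the A549 series with enough added liquid to match MLE-12. Sample at two hours too, because the lines agree by 24 hours at 100 ng/cm² despite MLE-12's early lag. Matching may or may not reconcile them, so compare the curves directly.

If topping up changes nothing, examine the cells, secretions and insert coating. If it shifts the curve, report transport at each measured depth and do not call the fitted plateau a cellular capacity.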